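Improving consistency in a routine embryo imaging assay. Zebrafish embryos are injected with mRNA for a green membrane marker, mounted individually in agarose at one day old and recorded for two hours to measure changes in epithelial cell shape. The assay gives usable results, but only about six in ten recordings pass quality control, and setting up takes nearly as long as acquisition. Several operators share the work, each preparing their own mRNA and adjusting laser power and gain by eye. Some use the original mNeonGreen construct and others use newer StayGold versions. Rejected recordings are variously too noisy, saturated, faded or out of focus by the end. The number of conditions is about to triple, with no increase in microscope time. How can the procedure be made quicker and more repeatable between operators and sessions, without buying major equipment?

The biggest gain should come from using one construct, one mRNA batch and one saved acquisition preset.

1. Choose mStayGold as the membrane marker, since fading causes rejections, and confirm it against mNeonGreen in one session at matched starting signal. Keep mNeonGreen if it gives cleaner outlines for the full two hours. Check which versions people are using, because StayGold-E138D and mBaoJin tend to be dimmer in day-old embryos and would need their own presets.

2. Prepare a large mRNA batch, check it on a gel and store single-use aliquots at −80 °C. Calibrate injections to 1 nl, starting at 50 to 100 pg.

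3. Screen embryos against a reference image before mounting, and match their stages.

4. Fix power, gain and stack settings so that bright membranes reach about two thirds of the detector range. Start mStayGold at the 488 power that suits mNeonGreen, as they are about equally bright in these embryos despite the published values. Check weekly with a fluorescent slide, and replace dim embryos rather than adjusting settings.

5. Cast agarose wells with a printed mould and mount six to ten embryos per dish, using 0.8% low-melting agarose and tricaine. Record them as multiple positions, as far as the frame interval allows, mixing conditions and controls in each dish.

6. Let dishes settle at 28 °C for 20 minutes while the previous run finishes. Use autofocus if available, and add 10 to 15 µm of stack margin for growth.

Pilot this with two operators, applying a first-frame pass criterion and logging each rejection's cause. Even three embryos per run would cover the extra conditions. Without a motorised stage, fit neighbouring embryos into a wider field if resolution permits.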